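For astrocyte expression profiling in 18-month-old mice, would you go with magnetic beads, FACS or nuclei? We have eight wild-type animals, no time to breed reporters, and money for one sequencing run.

I'd use FACS with bulk RNA-seq, one library per mouse, because it handles the debris of aged brain best while retaining cytoplasmic RNA.

Digest with papain, remove myelin and sort live, nucleated, ACSA-2-bright cells, excluding CD45, CD11b, O1 and CD31. Leave out the intermediate population, which can carry neuronal and endothelial RNA. Include an unstained control for lipofuscin autofluorescence. Collect 20,000 to 50,000 cells through a 100 µm nozzle into lysis buffer, and aim for 30 million reads each.

Nuclei are better if the tissue is frozen or you want astrocyte subtypes, though single-nucleus sequencing costs more. Beads are gentle and quick but less pure, so I'd choose them only without sorter access.

Practise on a spare mouse, ideally an old one since age may shift the staining, and check Aldh1l1, Snap25 and Cldn5 by qPCR before sequencing. If ageing is the question, include young controls in the same run.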